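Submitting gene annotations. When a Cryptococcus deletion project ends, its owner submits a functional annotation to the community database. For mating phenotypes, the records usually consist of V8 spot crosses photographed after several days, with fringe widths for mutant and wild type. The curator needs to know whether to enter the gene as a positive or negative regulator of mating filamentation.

People usually translate a thin fringe into "positive regulator", which can enter the wrong sign. A strain missing a repressor can filament by about 8 hours yet have the poorer fringe later.

1. Dilute equal, count-matched partner mixtures and tilt them across thin V8 agar films on slides. Interior cells must lie apart for scoring, and wild type must still filament.
2. Keep slides moist at 26°C under matched light, so that conditions are comparable. Include each parent alone to detect partner-independent filaments.
3. Inspect at about 8–9 hours, while wild type is nearly bare, then at 18 and 44. Starting the next day can miss the onset.
4. Count interior filaments per microcolony at 100–200× in similarly dense fields, because an edge advantage can vanish.
5. Enter "negative" for earlier, more numerous filaments and "positive" for later, fewer ones, once overexpression and early pheromone sampling agree. Given only fringe data, submit no direction.

Support comes from one serotype D regulator, and other laboratories report mixed results, so run spots alongside to check your strain.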